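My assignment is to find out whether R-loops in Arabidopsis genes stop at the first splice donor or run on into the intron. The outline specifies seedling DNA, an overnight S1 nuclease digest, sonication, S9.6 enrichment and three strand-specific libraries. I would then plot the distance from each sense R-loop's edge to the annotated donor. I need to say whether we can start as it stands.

That distance has an annotation at one end and a digestion product at the other. I can treat the product as a faithful remnant only if the digest removes what surrounds the structure and then goes no further. Where an enzyme stops somewhere else, its error enters every distance, and pooling thousands of measurements only makes the offset look more persuasive.

With S1, R-loop edges do shift, and the strand-specific map is less trustworthy. It may be nibbling the hybrid, but I can't claim that as known. I could end up reporting a gap or an overlap between R-loop and splice site that arose in the tube. There is no established size for the error, so I couldn't correct the plot afterwards.

My answer is that we can start once S1 is replaced by mung bean nuclease. Although both are sold for digesting single strands, it is mung bean nuclease that disposes of the displaced strand and cuts the junctions while keeping hybrids largely whole. I'll write in 5 U per 100 µl, 37 °C, overnight, with phenol-chloroform extraction before shearing to about 250 bp. I'll add an RNase H control, which should lose the signal, and a restriction-digested library, which should agree on loci and strands. Only then will I measure from read-start pileups to the donors.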